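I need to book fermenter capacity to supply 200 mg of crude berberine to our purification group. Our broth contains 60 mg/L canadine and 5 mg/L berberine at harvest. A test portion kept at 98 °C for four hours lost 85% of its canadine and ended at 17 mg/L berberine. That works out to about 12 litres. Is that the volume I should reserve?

Hold the booking, because 17 mg/L probably understates your attainable titer severalfold. Berberine keeps forming long after canadine disappears, apparently through slow intermediates. Keep replicate portions at 98 °C under your intended vessel conditions, sampling every 12 hours for about two days, or until gains fall within replicate error. Divide 200 mg by that plateau titer to get your volume.

For later harvests, use the molar net yield: berberine gained during heating divided by initial canadine. Measure this yourself, since broths can give anywhere from around 30% to 80%.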